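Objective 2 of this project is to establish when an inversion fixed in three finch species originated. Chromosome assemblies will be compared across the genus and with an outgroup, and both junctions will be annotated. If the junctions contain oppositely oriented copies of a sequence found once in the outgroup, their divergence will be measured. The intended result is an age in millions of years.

We will date the inversion on the species tree, between the carriers' common ancestor and their split from the nearest noncarrier. In Drosophila, breakpoint copies can be older than the inversion that separated them and so inflate its age, a finding that depends on one gene pair's synonymous divergence. Finches are untested, so we will allow for either earlier or simultaneous duplication.

Copies will be dated as divergence divided by twice the finch neutral rate. A date within the species interval will be our working estimate. For a clearly older date, we will report the interval for the inversion and that date for the duplication.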